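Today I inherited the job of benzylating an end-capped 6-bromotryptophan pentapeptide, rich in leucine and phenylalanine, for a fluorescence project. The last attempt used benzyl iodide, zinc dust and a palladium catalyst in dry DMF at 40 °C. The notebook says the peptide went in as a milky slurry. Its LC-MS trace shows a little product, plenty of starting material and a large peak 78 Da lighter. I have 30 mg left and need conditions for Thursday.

That slurry is my clue. Hydrophobic peptides that dissolve poorly in DMF tend to stall in Negishi couplings and lose bromine, which explains the lighter peak. I cannot count on heat or more zinc to fix that. DMSO dissolves such peptides and the coupling tolerates it, but it works best as the minor solvent, possibly because it binds the metals. I will use anhydrous 3:2 DMF/DMSO and check dissolution at the working concentration. The ratios rest on little evidence, so I will also try 3:1 on a small portion and compare product and debromination.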